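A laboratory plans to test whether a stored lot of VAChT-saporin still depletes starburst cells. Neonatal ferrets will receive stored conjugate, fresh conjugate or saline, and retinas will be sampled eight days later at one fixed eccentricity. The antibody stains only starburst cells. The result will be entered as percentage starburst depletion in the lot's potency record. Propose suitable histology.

Regional variation in cell density might seem a concern, but sampling at one eccentricity deals with it.

The design uses a toxin whose selectivity is supported by staining, which cannot establish what dies in a living eye. This conjugate can deplete horizontal cells as severely as starburst cells, and may do so here. Such loss misleads when a phenotype is attributed to the target, or when the lesion is declared selective. A potency record makes neither claim, and its starburst count answers the question whether horizontal cells survive or not.

Routine target counts therefore suffice. Stain sections for ChAT, count starburst cells per millimeter blind to group, and use animals as replicates. Calculate 1 − (treated density / saline density) for each lot, and compare stored with fresh.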